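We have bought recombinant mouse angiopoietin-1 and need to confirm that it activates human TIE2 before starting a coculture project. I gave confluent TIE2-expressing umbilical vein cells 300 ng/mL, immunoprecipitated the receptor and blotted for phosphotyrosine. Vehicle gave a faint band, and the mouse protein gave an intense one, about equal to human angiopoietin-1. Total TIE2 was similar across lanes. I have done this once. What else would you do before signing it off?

Repeat the blot with proper quantification, and sign the protein off if the result holds.

Testing a ligand from another species gets difficult when its lane looks nearly like vehicle. A weak agonist may activate only a small amount of TIE2 at cell contacts, which disappears into the lysate average, so a negative call then requires junctional staining. Your mouse protein already matches the positive control in the whole lysate. Its response is plainly visible, and blotting is adequate to confirm it.

1. Prepare at least three independent cultures on different days, keeping confluence and medium consistent.
2. Treat with vehicle, human angiopoietin-1 and the mouse protein, using your original dose and incubation time. Add the dose planned for the coculture if it differs.
3. Lyse on ice with protease and phosphatase inhibitors, including orthovanadate, to preserve phosphorylation.
4. Immunoprecipitate TIE2 from equal amounts of protein. Include a control IgG pull-down once to check that the band depends on the TIE2 antibody.
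5. Run each experiment's samples on one gel, and probe for phosphotyrosine and total TIE2. Keep exposures within the linear range. This matters most here, since saturated bands can make unequal responses look alike.
6. Subtract background, divide phosphotyrosine by total TIE2 for each lane, and express the result relative to that day's vehicle.
7. Report the individual experiments and their spread, treating each experiment as one replicate.

If the large increase recurs, state that this lot activates human TIE2 in these cells at the tested dose. Avoid claiming that the mouse and human proteins are equally potent, because a single dose could saturate both responses, and that claim would need full dose curves. Record the lot number, store single-use aliquots as the supplier directs, and begin your cocultures.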